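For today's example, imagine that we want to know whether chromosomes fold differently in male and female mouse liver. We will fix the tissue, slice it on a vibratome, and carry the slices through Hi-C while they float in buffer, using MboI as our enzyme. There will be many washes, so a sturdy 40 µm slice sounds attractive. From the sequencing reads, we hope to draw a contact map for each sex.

Every contact on such a map begins with two cuts. The enzyme cleaves crosslinked chromatin, the ends are labeled with biotin, and neighboring ends are joined. Wherever cutting fails, there is no end to join.

That is the trouble with our sturdy slice. In fixed liver, restriction digestion is poor beyond roughly 10 µm. You might hope to vet the slice with micrococcal nuclease, but it digests even 50 µm sections nicely, so it would give you false confidence. Why the difference? Perhaps the bigger enzyme moves poorly through fixed tissue, although inadequate opening by SDS or too little enzyme could also explain it.

Fortunately, we can act without knowing. Give small blocks 4 h in 1% paraformaldehyde at 17°C, quench with glycine, and slice at 8–10 µm. These sections survive the whole procedure, including the full hour in 1.2% SDS at 65°C that follows lysis. After the overnight digest, examine some de-crosslinked DNA on a gel. For our males and females, then, we choose 10 µm and let MboI itself report on digestion.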